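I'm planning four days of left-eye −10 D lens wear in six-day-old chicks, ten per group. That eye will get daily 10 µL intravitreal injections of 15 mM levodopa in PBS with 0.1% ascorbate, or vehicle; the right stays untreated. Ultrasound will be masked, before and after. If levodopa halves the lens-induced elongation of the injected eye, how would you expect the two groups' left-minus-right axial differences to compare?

Your subtraction removes normal growth provided that the right eye grows as the left would have without treatment, so I would first consider effects crossing between eyes. Each injection contains 150 nmol of levodopa, about 30 µg. That gives roughly millimolar or somewhat lower concentrations in the vitreous, but is diluted a few hundredfold across the chick and rapidly metabolised. The fellow eye should see very little. Lens wear can influence the opposite eye slightly, but chick eyes regulate growth largely independently, and both groups wear the lens. To erase your contrast, levodopa would have to slow the right eye as much as the injected one, which is implausible.

The other difference between left and right is the injection itself. Repeated puncture and vehicle can alter growth, and although a shared offset cancels when you subtract the group means, it does not cancel in their ratio. For illustration, a 0.40 mm lens effect with a −0.04 mm injection effect would give 0.36 and 0.16 mm, a ratio of 0.44. The offset would need to be a substantial part of the lens response to change your reading, and clean 10 µL injections usually leave that response largely intact.

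I would expect both groups to have longer left eyes, with the levodopa group's left-minus-right difference about half that of the vehicle group. As rough figures, that means 0.3–0.4 mm with vehicle and 0.15–0.2 mm with levodopa, after subtracting each bird's baseline difference.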